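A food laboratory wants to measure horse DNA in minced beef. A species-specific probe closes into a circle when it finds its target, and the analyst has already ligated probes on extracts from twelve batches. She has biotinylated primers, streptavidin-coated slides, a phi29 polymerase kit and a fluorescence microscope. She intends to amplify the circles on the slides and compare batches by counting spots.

**1. What should she change in the kit's reaction, and why?**

She should include 15% PEG 4000 while the polymerase works. Without it, products sprawl over the coated glass as dim patches with several intensity peaks, so software overlooks some and divides others. With it, each captured circle yields roughly one bright, round spot, which keeps its shape after washing. PEG may stop the growing strand from sticking to the surface, but that explanation is unproven. Compaction oligonucleotides yield far fewer spots and bring no gain alongside PEG.

**2. How does she get from circles to images?**

She captures the circles through the biotinylated primer for two hours at 37 °C in 5 mM Tris (pH 7.5), 1 M NaCl, 0.5 mM EDTA and 0.05% Tween-20, then washes twice. Drying them on would leave nearly all undetected.

Each 50 µl reaction takes 15 µl of 50% PEG 4000, 5 µl of 10× phi29 buffer, 1.25 µl of 10 mM dNTPs, 1 µl of 10 U/µl polymerase and 27.75 µl of water. She incubates it sealed and humidified for two hours at 37 °C and washes twice.

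She stains for ten minutes at 37 °C with 100 nM detection oligonucleotide in capture buffer containing 10% dextran sulfate, washes, and images at least three fields at 20×.

**3. How does she validate the counts?**

Because the optimum rests on one slide type, she compares spot number, brightness and roundness at 0, 10, 15 and 20% PEG.

Total spots equal mean spots per field × well area ÷ field area. Captured circles equal input minus unbound circles, measured by digital PCR across the ligation junction. The two totals should nearly agree.

Dilutions should give a log-log slope near one from roughly 1 fM to 10 pM, above which spots merge. Only about half the circles are captured, so she calibrates capture and ligation losses separately before reporting horse DNA copies.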